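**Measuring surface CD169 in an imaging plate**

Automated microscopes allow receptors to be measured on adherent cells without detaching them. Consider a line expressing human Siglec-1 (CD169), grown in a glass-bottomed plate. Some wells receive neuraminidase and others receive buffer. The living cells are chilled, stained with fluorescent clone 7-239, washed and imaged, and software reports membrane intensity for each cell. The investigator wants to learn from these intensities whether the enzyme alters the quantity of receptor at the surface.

Answering this question requires a second antibody, clone 7D2. Siglec-1 binds sialic acids on its own cell, and this cis masking can hinder 7-239 in spite of its nanomolar affinity. Desialylated cells can thus look brighter without carrying more receptor. The bias arises during staining, so a microscope inherits it just as a cytometer does. Staining with 7D2 changes little, making it the better indicator of abundance. Both clones recognize the terminal domain and block ligands, so those properties cannot guide the choice of a substitute.

1. Prepare matched enzyme and buffer wells. One working treatment is 0.4 U/ml Clostridium perfringens neuraminidase for one hour at 37 °C. Verify reduced MAL-II staining in spare wells.
2. Assign 7-239 and 7D2 to different wells within each treatment, because probes applied together can compete or enhance each other's binding.
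3. Titrate each antibody under both treatments. A plateau in buffer wells may still leave receptors unlabeled.
4. Image with fixed settings for each probe, take the median cell intensity, and subtract the median of matching background controls.
5. For each clone, divide the corrected enzyme value by the corrected buffer value to obtain R. Calculate the unmasking index as R(7-239) / R(7D2).
6. In further wells, confirm that GM3 liposome binding increases and that blocking Siglec-1 prevents it. Do not divide this signal by 7-239 intensity, which contains part of the same effect.

When the index is consistently greater than one and 7D2 is almost steady, conclude that a similar quantity of receptor has become easier to reach. When both antibodies brighten markedly, measure abundance another way, for example by immunoblotting biotinylated surface proteins.

The index is not a calibrated fraction of masked receptors. Its support is limited to flow cytometry in one overexpressing line, and whether extra antibody or longer staining closes the gap is unknown. Determine the shift in your own plates, bearing in mind that weakly masked cells may show none.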